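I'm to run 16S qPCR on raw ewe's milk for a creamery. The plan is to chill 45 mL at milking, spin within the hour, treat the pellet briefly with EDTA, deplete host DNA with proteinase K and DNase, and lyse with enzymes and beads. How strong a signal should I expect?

Growth in transit is the obvious concern, but an hour in the cold allows very little.

I'm less comfortable with compacting the sample before trying to dissolve its unwanted solids. A short soak may leave some of them intact, to be carried into the digestion.

Ewe's milk is rich in casein, so I suspect I'd get a clot and a signal that flatters the creamery. With cow's milk, this order costs about 1.6–2 cycles relative to adding EDTA before the spin, probably because residual casein impedes proteinase K. I don't know the figure for sheep.

I'll split one milk into replicate aliquots. Half will follow the plan, and half will get 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE per 45 mL before any centrifugation. I'll include blanks, and template dilutions to look for inhibition. If early addition prevents clotting and lowers Ct, every creamery sample will get its EDTA while it is still whole milk.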